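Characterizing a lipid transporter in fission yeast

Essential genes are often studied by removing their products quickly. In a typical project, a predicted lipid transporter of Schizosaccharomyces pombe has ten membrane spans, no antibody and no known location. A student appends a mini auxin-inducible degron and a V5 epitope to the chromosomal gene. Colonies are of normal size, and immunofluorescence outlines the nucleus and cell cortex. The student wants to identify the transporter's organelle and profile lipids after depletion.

The pattern suggests endoplasmic reticulum, but a transporter held there by its tag would look identical. Healthy colonies cannot distinguish these cases, because a small exported fraction may support growth.

Build an otherwise identical strain bearing V5 alone, and base the organelle assignment on it. A terminus that tolerates V5 may still misbehave with a degron attached. This is sparsely documented, so test it directly.

Co-stain the untreated strains for endoplasmic reticulum, Golgi and candidate destinations, including dividing cells. Subtract background, express the signal in each marker mask as a fraction of the cell total, and compare the strain difference with the scatter among transformants. Check band proportions on a common blot. Where the strains differ, prefer V5 alone, pending mass spectrometry of fractionated untagged yeast.

A retained fusion can still serve for depletion, given normal untreated behavior, efficient degradation, rescue by a degron-free gene and agreement with an independent knockdown. Profile untreated degron cells and auxin-treated parents as well, since tagging alone may alter lipids.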